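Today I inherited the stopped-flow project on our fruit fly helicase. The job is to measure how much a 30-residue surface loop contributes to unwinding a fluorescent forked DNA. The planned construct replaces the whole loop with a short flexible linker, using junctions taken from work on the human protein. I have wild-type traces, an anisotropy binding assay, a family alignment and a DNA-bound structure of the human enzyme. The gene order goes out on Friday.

A linker replacement removes native residues just as a deletion does, so I need to know what sits at the junctions. If the borrowed span includes an ordered hinge that grips DNA, a flat trace could reflect one missing side chain, and I would credit it to thirty residues. Better time resolution cannot tell those explanations apart. Neither can anisotropy, since an enzyme can bind DNA normally while positioning it badly. The distinction has to come from the constructs.

1. I will map both junctions onto the human structure and mark nearby DNA contacts. Where the model is unclear, conserved arginines and lysines at the edges will be my suspects.
2. My main construct will replace only the disordered, variable interior, leaving every marked residue in place.
3. I will keep the planned replacement and pair it with a version that restores only the suspect residue, using the same linker. If there is no obvious suspect, I will move each junction inward in separate constructs.
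4. I will change each suspect to alanine in the otherwise intact helicase.
5. I will check folding, then compare all of them with wild type across roughly a thousandfold range of enzyme, recording how much unwinds the same fraction of forks in a fixed time. One saturating concentration could hide a large defect.

If the interior replacement and the restored version unwind well while the alanine mutant struggles, I will assign the defect to the hinge and call the body dispensable on this fork. If folded proteins with both hinges still unwind poorly, the body probably contributes. I would then mutate its conserved residues in combination, since they may cover for each other.

I cannot predict which outcome this helicase will give, and any other substrate will need its own comparison. All the constructs go into Friday's order.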